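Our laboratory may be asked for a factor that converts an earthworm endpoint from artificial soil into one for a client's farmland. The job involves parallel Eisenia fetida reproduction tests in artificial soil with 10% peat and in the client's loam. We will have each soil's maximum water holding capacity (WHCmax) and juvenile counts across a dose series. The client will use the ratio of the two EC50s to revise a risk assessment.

The usual practice is to wet both soils to one percentage between 40 and 60% of WHCmax, but this does not make their water equally available. Their pores differ, and the loam can end up at much higher suction. Any resulting effect on the worms would be built into the conversion factor. Run both tests at pF 1.6 (−40 hPa).

1. Sieve the soils and pack them as in the test vessels, because packing changes the pores. Determine dry bulk density and water retention in triplicate, covering pF 0 to at least 2.5.
2. Fit a van Genuchten curve so that you can read off the required water content. If it misses the points, use a bimodal curve.
3. Calculate w = θ × water density / dry bulk density, where θ is volumetric water content at pF 1.6. This lets you add water by weight. Expect near 55% of WHCmax for artificial soil and possibly 65–80% for natural soil. Do not cap it at 60%, as that would restore the mismatch.
4. Apply the chemical while the loam is air-dry or barely moist, and finish wetting vessel by vessel, since mixing wet soil compacts it. Add w × dry soil mass, less the existing water and dosing solution.
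5. Measure water content in worm-free vessels after two days to confirm the preparation. Hold it within 10% of the target value.
6. Confirm control validity, then divide the loam EC50 by the artificial-soil EC50. A severalfold difference remains possible, because soils differ in more than moisture.

E. fetida meets control requirements at pF 1.6 and breeds about as well in natural soils from loamy sand to silty clay loam as in artificial soil. Do not promise better breeding than at 60%, which is unproven. Even if both moistures give equal control counts, chemical uptake might differ, so issue the factor from tests matched at pF 1.6.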